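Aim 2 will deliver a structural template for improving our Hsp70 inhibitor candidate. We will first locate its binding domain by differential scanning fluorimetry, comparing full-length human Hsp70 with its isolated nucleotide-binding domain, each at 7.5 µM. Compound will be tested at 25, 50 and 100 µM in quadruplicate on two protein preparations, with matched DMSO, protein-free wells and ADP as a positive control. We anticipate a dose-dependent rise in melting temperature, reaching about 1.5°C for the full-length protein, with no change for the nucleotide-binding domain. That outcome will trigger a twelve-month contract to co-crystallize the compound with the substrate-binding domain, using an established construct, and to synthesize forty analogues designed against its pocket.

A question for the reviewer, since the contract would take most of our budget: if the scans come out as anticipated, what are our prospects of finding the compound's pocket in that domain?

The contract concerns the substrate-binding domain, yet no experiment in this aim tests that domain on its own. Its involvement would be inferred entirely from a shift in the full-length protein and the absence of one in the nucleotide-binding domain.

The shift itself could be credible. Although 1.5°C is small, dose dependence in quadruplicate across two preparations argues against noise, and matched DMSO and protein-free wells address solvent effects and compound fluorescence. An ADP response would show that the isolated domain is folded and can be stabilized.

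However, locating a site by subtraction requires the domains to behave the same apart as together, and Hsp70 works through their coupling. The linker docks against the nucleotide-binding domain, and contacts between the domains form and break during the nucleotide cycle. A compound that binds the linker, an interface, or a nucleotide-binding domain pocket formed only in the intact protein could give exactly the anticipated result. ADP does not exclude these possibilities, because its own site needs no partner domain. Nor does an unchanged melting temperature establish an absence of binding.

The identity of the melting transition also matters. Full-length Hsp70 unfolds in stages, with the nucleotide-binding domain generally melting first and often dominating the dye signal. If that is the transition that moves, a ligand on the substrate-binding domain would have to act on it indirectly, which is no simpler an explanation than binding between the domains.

Before choosing among locations, though, we should ask whether the scans demonstrate a specific site anywhere. The shift reaches only 1.5°C at 100 µM, and the region removed by truncation is built to hold hydrophobic peptides. A compound sticking weakly to such surfaces, much as a detergent does, could give a reproducible, dose-dependent shift that disappears with that region. None of the proposed controls excludes this, so there may be no pocket to find.

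I recommend releasing the contract only after surface plasmon resonance shows binding that plateaus near the response expected for one molecule per protein. Testing the crystallization construct beside full-length Hsp70 will also settle whether any such site lies within the fragment. In the scans themselves, the applicants should run a detergent such as CHAPS at matching concentrations on both constructs. Detergents can raise or lower melting temperatures, and results vary among proteins and laboratories, so they need their own comparison. A detergent-like pattern without saturation would give no basis for crystallography or forty analogues.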